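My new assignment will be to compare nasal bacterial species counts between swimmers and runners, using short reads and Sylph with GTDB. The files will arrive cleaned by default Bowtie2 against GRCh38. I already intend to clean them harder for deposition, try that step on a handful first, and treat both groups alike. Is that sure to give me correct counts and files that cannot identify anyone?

No, it guarantees neither. It does stop a difference in filter settings from posing as a difference between sports, so the plan is right.

With this kind of input, a strict second pass takes away about two of every three species Sylph reports in a sample. Shannon diversity goes down and evenness goes up. Abundance-weighted composition hardly changes, and simulated viral reads nearly all survive, so neither can reassure me about counts. The pass might be removing real bacterial reads until scarce species become undetectable, or it might be clearing false calls caused by human reads. Both explanations remain unproven, and treating the groups alike won't tell me which count is true.

These are my steps.

1. I'll keep the incoming files and choose ten samples, five from each group.
2. I'll run Bowtie2 `--very-sensitive-local` against T2T-CHM13 with mates unpaired, deleting the whole pair if either read aligns. I should allow over twice the default running time.
3. I'll profile both versions with the same Sylph settings and GTDB release, then compare richness sample by sample.
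4. If it drops, my first attempt at an explanation will be to map the removed reads to T2T-CHM13 and to a few missing species' genomes.
5. I'll favour the incoming files for diversity only if those reads match the bacteria better than human and are distributed across their genomes. Otherwise I'll use the strict files.
6. I'll apply that choice to every athlete and attach the settings and reference to each count.

As for privacy, strict T2T-CHM13 filtering leaves roughly a quarter as many human reads as default GRCh38 filtering in synthetic mixtures, so some get through. Rerunning my own filter and finding nothing would be circular.

I'll go ahead, deposit the strict files described as host-depleted, and compare the groups under one stated filter.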